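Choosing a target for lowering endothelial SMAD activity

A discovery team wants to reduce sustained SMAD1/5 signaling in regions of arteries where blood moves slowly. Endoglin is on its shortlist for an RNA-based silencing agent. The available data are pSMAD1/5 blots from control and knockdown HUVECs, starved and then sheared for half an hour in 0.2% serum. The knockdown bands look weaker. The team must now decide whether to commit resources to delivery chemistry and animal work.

The usual course is to advance whichever target lowers the signal, but this assay can predict the wrong direction for sustained treatment. It deprives cells of BMP9 and BMP10, making Endoglin's help with ligand capture unusually important. In 20% serum, knockdown has no detectable effect at 30 minutes and increases pSMAD1/5 by 24 hours, at both low and high shear. The proposed agent could raise the signal it was meant to suppress.

Base the decision on unstarved, ligand-rich cells that have adapted to flow.

1. Estimate BMP9 as the serum fraction times its undiluted concentration, roughly 0.5–15 ng/mL. The original medium provides 1–30 pg/mL and 20% serum provides 100–3,000, against an ALK1 midpoint near 50. Test whether additional BMP9 increases signaling with your lot.
2. Grow both groups to confluence in M199 containing 20% fetal calf serum, endothelial growth supplement and heparin. Use it throughout, for static slides too.
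3. Apply 1 and 30 dyn/cm². Approach long high-shear runs through one hour at 2.5 and half an hour each at 5, 10 and 20.
4. Lyse separate slides after 30 minutes and 24 hours, comparing knockdown with control within each condition.
5. Link back to the original assay by withholding serum and supplement from extra slides for four hours, then shearing for 30 minutes in 0.2% serum. Include BMP9 add-back, since serum contains other active factors.
6. Run parallel long exposures in medium preincubated with 50 ng/mL ALK1-Fc for 30 minutes. This trap should eliminate excess signal driven by BMP9/10.
7. Verify that adapted high-shear controls align and show higher KLF2 and lower pSMAD1/5 than low-shear controls. Support the blots with ID3 and EDN1 transcripts.

Advance Endoglin for this purpose only if silencing lowers the 24-hour, low-shear signal in rich medium. Expect it to fail that test, while recognizing that the reversal rests on modest cell-culture evidence and remains unconfirmed in arteries.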